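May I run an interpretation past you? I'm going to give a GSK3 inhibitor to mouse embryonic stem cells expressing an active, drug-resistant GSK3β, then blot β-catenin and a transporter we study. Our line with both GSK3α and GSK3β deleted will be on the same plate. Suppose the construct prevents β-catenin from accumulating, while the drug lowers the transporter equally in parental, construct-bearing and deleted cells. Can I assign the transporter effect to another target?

Yes. A failed rescue is ambiguous when the drug could be acting through a family member you didn't supply. Your deleted line has neither GSK3 isoform, yet the transporter would fall just as far, so inhibition of GSK3α cannot explain the response any more than inhibition of GSK3β can. Normalize the bands as usual and compare each treated culture with its own vehicle control. With that pattern, report β-catenin accumulation as a consequence of GSK3 inhibition and the transporter decrease as a GSK3-independent effect of the drug.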